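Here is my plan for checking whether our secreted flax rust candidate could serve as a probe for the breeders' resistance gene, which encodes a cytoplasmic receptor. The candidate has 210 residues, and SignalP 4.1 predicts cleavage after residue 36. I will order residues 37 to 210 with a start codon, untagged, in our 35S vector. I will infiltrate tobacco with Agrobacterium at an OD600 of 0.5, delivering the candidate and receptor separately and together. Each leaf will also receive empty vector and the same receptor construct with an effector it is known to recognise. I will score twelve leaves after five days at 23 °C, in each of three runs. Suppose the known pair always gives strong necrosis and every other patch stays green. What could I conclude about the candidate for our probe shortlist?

Strong necrosis from the known pair on every leaf would show that the receptor construct works, that tobacco supplies its downstream signalling, and that your infiltration conditions are adequate. With thirty-six leaves over three runs, bad luck is no real explanation for the green patches. Leaving off the signal peptide is also sensible, since the candidate has to meet a cytoplasmic receptor. None of this, however, shows that the leaf contains the protein that the fungus delivers.

That depends on residue 37 being the true start of the mature protein, for which you have one prediction. Eukaryotic signal peptides usually run to about 15 to 30 residues, so 36 is suspiciously long, and SignalP is better at detecting a signal peptide than at placing its cleavage site. If cleavage really occurs near residue 22, your construct lacks fourteen residues of the mature effector. They might be dispensable, but in a small protein they could include part of the recognition surface, a structural cysteine or a strand needed for folding.

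A protein shortened in that way could go unrecognised or be degraded, giving exactly the result you describe in every run. Your positive control is a different protein and would be unaffected, and without a tag or antibody you could not see whether the candidate had accumulated at all. You might then discard a useful probe because of where you chose to begin the gene. Most candidates will not match any given receptor, so a true negative remains the likelier explanation, but this experiment would not securely distinguish the two.

You could conclude only that the construct encoding residues 37 to 210 causes no visible response, and I would keep the candidate listed as unresolved. Since you have not yet ordered it, add a longer version starting just after the signal peptide's hydrophobic core, and check accumulation by blotting tagged copies of both. If the longer protein accumulates and its untagged form also leaves the patches green, take the candidate off the shortlist.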